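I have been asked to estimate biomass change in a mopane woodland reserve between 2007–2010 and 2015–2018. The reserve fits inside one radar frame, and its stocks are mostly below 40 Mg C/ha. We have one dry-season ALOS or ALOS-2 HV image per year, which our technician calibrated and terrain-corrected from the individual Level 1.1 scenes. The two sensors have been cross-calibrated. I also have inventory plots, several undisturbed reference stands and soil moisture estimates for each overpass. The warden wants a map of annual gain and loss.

Annual radar mosaics join paths acquired on different days, so differencing them can produce stripes of false change. Those stripes may follow soil moisture only weakly, probably partly because the provider has already adjusted the paths. With that product, I would calculate change for every early–late year pair, flag path combinations that were local outliers, and downweight the years responsible.

Our images, however, came from individual scenes covering a single frame. There are no joins, and nobody has adjusted their brightness to match a neighbour. Whatever moisture did to the signal is still there to be modelled, so I will use an ordinary moisture correction.

1. I will align the images and aggregate them to one hectare in linear power to reduce speckle.
2. In the reference stands, I will regress backscatter on overpass soil moisture, giving each stand its own intercept. I will check whether the slope depends on woody cover, since open stands expose more soil.
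3. I will bring every image to a common moisture level, using corrected = observed − slope × (moisture − reference moisture).
4. I will average the four corrected images in each period, and average their dates too.
5. I will convert both averages to biomass with the plot calibration, subtract early from late, and divide by the interval between the mean dates.
6. I will propagate uncertainty from the moisture fit, the remaining scatter among years and the biomass calibration.

Before sending the map, I will confirm that reference stands withheld from the fit show little change and no remaining dependence on moisture. Known clearings should still stand out. Most of the reserve lies below saturation, which sets in around 50–75 Mg C/ha, but I will mark any dense riverside patches as unreliable.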